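A cell biologist would naturally assume that deleting COSMC, a helper protein considered essential for building a certain cell-surface sugar, eliminates that sugar. Yet traces of staining can remain, probably because a related helper does the job inefficiently.

An immunologist might likewise expect that exchanging glucose for galactose will starve activated dendritic cells. Instead they draw more energy from respiration, and their fuel sensor never trips. In each case, the experimenter closes one road and risks misreading the traffic that arrives by another.

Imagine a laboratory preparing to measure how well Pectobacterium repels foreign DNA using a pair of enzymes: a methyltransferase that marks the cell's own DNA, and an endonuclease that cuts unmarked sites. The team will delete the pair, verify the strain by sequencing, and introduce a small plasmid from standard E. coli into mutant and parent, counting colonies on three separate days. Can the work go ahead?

Those counts show whether DNA was repelled, but not by what. And just as a change of sugar rouses respiration, losing the methyltransferase can rouse a dormant defence, a nuclease that cuts DNA carrying certain methyl marks. Standard E. coli puts such marks on its plasmids. Both strains might then yield few colonies, and an effective system would be written off. How widespread this is remains unknown, and sequencing won't detect it, since no new mutation is involved.

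The team should first build a strain lacking only the endonuclease. Its colonies per microgram, divided by the parent's, give the measure they want. They should also offer the double deletion the same plasmid grown in three hosts: E. coli, the parent and the double deletion itself. If the last works far better, and returning the methyltransferase improves only the first two, the mutant has traded one defence for another.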